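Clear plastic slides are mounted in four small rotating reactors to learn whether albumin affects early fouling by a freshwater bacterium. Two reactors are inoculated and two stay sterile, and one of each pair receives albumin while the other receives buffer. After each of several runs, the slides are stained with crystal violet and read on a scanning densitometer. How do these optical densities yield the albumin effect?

Suppose albumin adds density I to sterile slides, but fI to colonised ones. With a true biofilm change E, the inoculated slides differ by D = E + fI. Subtracting each slide's sterile counterpart leaves E − (1 − f)I, so an inactive protein looks inhibitory whenever f is below one.

Nothing establishes f for these reactors, and sterile albumin slides clearly darker than colonised albumin slides would disprove f = 1. Therefore, blank both cultures against the sterile buffer slide and report D, listing I separately as interference. For f between zero and one, E lies between D − I and D.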